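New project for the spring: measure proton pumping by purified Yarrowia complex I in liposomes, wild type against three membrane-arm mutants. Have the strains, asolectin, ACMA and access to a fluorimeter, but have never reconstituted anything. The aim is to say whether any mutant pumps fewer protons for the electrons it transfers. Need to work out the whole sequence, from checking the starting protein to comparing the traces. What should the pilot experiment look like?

I'd pilot wild type alone, first checking subunits and rotenone-sensitive activity after relipidation. Use deamino-NADH throughout: the alternative dehydrogenase NDH2 barely uses it, but can co-purify in varying amounts and oxidize NADH without pumping, mimicking a pumping defect.

Mix 10 mg/mL extruded asolectin liposomes with about 0.5% cholate and protein at 50:1 lipid to protein by weight, leave 20 minutes on ice, then desalt (Bio-Beads if they leak).

Assays get 20 mM MOPS pH 7.4, 50 mM KCl, 0.5 µM ACMA, 0.1 µM valinomycin and 100 µM decylubiquinone, starting with 100 µM deamino-NADH. FCCP should reverse quenching, while rotenone and empty liposomes should give almost none. Measure A340 in parallel.

Partial rotenone inhibition then gives a calibration of initial quench rate against deamino-NADH oxidation. Mutants falling below it across three reconstitutions, each alongside wild type, probably pump less, provided their oxidation rates clearly exceed fully inhibited wild type, and leak rates and orientation (deamino-NADH:hexaammineruthenium activity with and without alamethicin) match. ACMA won't give absolute stoichiometry.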